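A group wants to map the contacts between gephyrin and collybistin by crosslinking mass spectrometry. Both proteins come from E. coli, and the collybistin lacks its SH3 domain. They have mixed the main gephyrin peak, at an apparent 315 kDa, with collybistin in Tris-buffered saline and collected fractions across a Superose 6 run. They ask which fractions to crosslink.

Crosslinking the earliest large peak would map free gephyrin. The trace adds up as free gephyrin + free collybistin + surviving complex. Assembly probably requires E-domain dimerization, which trimers suppress, so the last term is undetectable here despite SH3 removal.

It follows that the input must change. Take gephyrin's higher oligomers, near 1.2 MDa, or add Folch brain lipids dissolved in dodecyl maltoside. Using both works best. Incubate the components at about 17 µM each for 30 minutes on ice, centrifuge and rerun. Crosslink the void fractions (apparently above 5 MDa) once gels show both proteins there and matched single-protein runs exclude independent shifts.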